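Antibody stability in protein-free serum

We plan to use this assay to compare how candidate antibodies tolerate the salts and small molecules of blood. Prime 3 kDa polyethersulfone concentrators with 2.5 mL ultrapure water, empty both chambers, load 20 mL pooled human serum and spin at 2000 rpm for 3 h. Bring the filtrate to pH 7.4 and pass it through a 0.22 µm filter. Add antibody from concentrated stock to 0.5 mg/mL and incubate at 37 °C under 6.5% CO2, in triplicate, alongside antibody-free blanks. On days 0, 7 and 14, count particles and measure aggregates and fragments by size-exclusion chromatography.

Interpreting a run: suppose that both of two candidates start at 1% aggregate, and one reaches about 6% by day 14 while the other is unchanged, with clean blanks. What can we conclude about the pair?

I'll start with the serum and ask what reaches the antibody. Could ultrafiltration concentrate or strip the salts? Water, sodium, chloride, glucose and urea all cross a 3 kDa membrane freely, so they emerge at about their concentrations in serum water. The retained proteins shift ion distributions by several percent and contribute very little to osmolality. Residual priming water, perhaps 0.1 mL in several millilitres, adds a small dilution. I would need a substantial change in ionic strength to explain a sixfold rise in aggregate, and these shifts are far short of that and shared by both candidates.

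Protein-bound calcium, fatty acids and most copper and iron do stay behind, but the free fraction is largely what an antibody meets in blood. Carbon dioxide escapes during spinning, which the pH adjustment and CO2 incubation address. The filtrate therefore remains a reasonable model for the stated purpose.

Next I follow the antibody. It enters after both filtrations, so neither membrane can remove it. During incubation it can remain monomeric, form soluble aggregates, fragment, precipitate or stick to the vessel. The last two escape size exclusion, so could the unchanged candidate be hiding its losses? To match the other, it would have to lose about 25 µg/mL. That much precipitate should be conspicuous in the particle counts, and it is well beyond ordinary wall adsorption in millilitre volumes. Total peak area provides a further check. Meanwhile, the clean blanks and equal starting values make background an implausible source of the other candidate's rise.

Taking unchanged to include the particle counts, I conclude that the candidate reaching 6% is more prone to aggregation under serum-like salt and small-molecule conditions at 37 °C over 14 days, and the other tolerates them better. That is a sound ranking for this assay, though it does not identify the responsible solute or predict aggregate levels in patients.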